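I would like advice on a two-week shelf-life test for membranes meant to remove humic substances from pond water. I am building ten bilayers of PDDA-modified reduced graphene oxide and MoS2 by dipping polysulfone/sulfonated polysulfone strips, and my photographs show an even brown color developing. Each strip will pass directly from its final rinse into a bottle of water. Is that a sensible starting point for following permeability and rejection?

Add one step before bottling: warm the rinsed strips in air for 10 minutes at 60 °C. Without it, some of that brown layer may slough off in the water, and you could mistake lost coating for chemical aging. Take them out on time, as thorough drying collapses the support's pores. Your graphene-based spacer limits restacking, so permeability should fall by only around 20%. Improved adhesion has been judged by eye alone, so bottle an unheated strip too, and compare both for loose film and for polyethylene glycol rejection before and after storage.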